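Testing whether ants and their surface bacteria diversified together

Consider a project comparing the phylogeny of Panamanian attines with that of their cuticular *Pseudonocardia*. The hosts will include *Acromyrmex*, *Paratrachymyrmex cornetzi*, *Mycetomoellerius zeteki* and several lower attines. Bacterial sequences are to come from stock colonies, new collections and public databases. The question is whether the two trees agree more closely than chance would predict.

Every link between the trees must represent a natural cuticular association, and convenient samples can supply false links. Captive *M. zeteki* can carry bacteria missing from wild workers' propleural (chest) plates. *Amycolatopsis* recurs there, while *Pseudonocardia* has been seen on only a small number of workers. Pickup during captivity is the likeliest explanation, but outgrowth of rare or gut bacteria is also possible. Whole-ant extracts create further false links, because lower attines and wild *M. zeteki* can yield gut *Pseudonocardia* that cluster with other species' plate forms at 97% 16S similarity.

1. Collect workers in the field, including newly emerged adults and foragers.
2. Dissect plates and guts and sequence them separately, with blanks. Do not culture first, since cultures misrepresent natural abundance. Record negative plates as nondetections, as sparse populations or growth elsewhere can be missed.
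3. Retain published records identified by sequencing from the cuticles of freshly collected field workers, setting aside any you cannot classify. Such filtering brings the literature toward the pattern seen by direct field sampling. Apply it beyond the canal zone too, where these patterns have yet to be confirmed.
4. Allow the known exceptions. Panamanian leaf-cutters and *Sericomyrmex amabilis* have no gut *Pseudonocardia* to confound whole-ant records. Panamanian *Acromyrmex* strains resist replacement, so stock colonies are reasonable sources of them, although other bacteria may join them. Do not extend that stability to other genera.
5. Before using other stocks, compare a few colonies with their own field-preserved workers, sequencing plates, remaining cuticle and guts separately. If *Pseudonocardia* agrees in sequence, location and rough relative abundance, those colonies can stand in for its presence and location. If it differs, or no comparison is possible, use field ants.

Run the codiversification test only on the cuticular links that pass these steps.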